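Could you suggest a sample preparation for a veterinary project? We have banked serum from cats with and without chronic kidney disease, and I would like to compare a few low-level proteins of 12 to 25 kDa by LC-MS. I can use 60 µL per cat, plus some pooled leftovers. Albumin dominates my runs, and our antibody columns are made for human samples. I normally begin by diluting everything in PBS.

Your proteins are small enough to stay dissolved while acetonitrile precipitates the albumin, but you must replace the PBS with pure water. Extra salt makes small proteins fall out at lower acetonitrile percentages, so you would discard them with the albumin. Using a milder 50% is no remedy, because albumin removal is incomplete until about 60%. Skip urea as well. The solvent partly unfolds proteins by itself, and urea could keep albumin soluble.

Combine 60 µL of serum, 60 µL of water and 180 µL of acetonitrile, in that order, and mix. Give this 60% mixture 10 minutes in a sonic bath at 20 °C, centrifuge for 10 minutes at 12,000 × g, and dry the liquid under vacuum.

I cannot promise that feline proteins share the human window. Try your leftovers at 45, 50, 55, 60, 65 and 70%, staining for albumin and blotting for each target in both fractions with antibodies that recognise the cat proteins. Keep the lowest setting that works, or dilute with more water if none does. Then compare intact spikes added before and after precipitation to establish recovery.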